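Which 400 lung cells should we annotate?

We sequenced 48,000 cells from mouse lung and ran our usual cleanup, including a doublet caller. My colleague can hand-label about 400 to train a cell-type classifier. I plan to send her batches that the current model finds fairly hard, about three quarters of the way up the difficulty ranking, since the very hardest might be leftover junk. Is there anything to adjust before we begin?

Yes, send her the very top of the ranking. Picking around the 75th percentile sounds cautious, but on doublet-filtered data it generally trains a worse classifier than random picking, whereas the most uncertain cells train a better one. A possible, unconfirmed reason is that your band misses rare types and difficult boundaries while also giving up broad coverage.

Begin with roughly 20 cells, rotating through your expected types and choosing the remaining cell with the highest average marker expression. Once they are labeled, fit a random forest to about 20 principal components. Score every unlabeled cell by the entropy of its class probabilities, H = −Σ p log₂ p. Have her label the top ten, then refit and rescore until you reach 400. If something looks like junk, she can reject that particular cell.

This assumes that your cleanup worked reasonably well and her labels are dependable. The size of the benefit is less certain than its direction. If you have annotated lung data, check it against equally many random labels, using held-out balanced accuracy across about ten splits.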